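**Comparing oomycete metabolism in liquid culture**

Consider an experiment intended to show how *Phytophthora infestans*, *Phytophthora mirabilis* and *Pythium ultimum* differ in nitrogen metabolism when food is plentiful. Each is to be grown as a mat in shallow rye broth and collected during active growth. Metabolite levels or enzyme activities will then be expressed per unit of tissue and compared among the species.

Active growth does not guarantee plentiful food. Roughly half the free amino acids disappear by 20% surface coverage, and almost all by 80%, so large mats can distort the comparison. Biomass continues to rise, though whether on internal reserves or broth proteins is unsettled.

Time each species' harvest for about 20% coverage, or 45% of the dish diameter. Assay deproteinized broth from every culture, aiming for about 1.5 mM free amino acids against 3 mM in uninoculated medium. Taking 40–70% remaining as a trial window, exclude cultures that fall below it.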